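Split-luciferase sensors are meant to turn a cell's DNA damage signal into light. At customary peroxide doses, though, the light fails while the damage signal persists, possibly because oxidation upsets the luciferase readout. A sound sensor looks dead.

Likewise, galectin-8 marks torn compartments in macrophages by gathering on them. The calcium chelator BAPTA-AM stops it gathering, so the membranes seem protected while damage continues. In both cases the treatment silences the messenger, which brings me to your plan.

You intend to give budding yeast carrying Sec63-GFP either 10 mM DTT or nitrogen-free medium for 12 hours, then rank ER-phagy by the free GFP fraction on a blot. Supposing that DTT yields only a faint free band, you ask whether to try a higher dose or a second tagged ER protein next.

Your messenger also needs help from the treated cell. Vacuolar proteases must free GFP, just as luciferase must glow and galectin must gather, and 8 mM DTT already blocks them. Delivered ER would go uncounted, perhaps putting DTT falsely behind starvation. Neither proposal escapes that. Lowering the dose rescues the peroxide sensor, but here it would change the treatment you want to rank.

Instead, measure delivery without cleavage. Image Sec63-GFP with a vacuole lumen marker, divide background-corrected vacuolar fluorescence by whole-cell fluorescence, and subtract the untreated value. This ratio is unvalidated and pH-sensitive, so settle close calls by electron microscopy of vacuoles. Don't count autophagosomes, because in your yeast DTT sends ER whorls into the vacuole without them.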